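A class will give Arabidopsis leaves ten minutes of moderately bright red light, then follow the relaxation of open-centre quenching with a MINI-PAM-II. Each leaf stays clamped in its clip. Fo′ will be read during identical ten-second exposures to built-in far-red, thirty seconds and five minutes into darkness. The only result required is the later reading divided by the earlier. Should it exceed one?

A shift in leaf position could change the signal, but the clip prevents that. A subtler matter is that a small change is being measured while a second lamp runs inside the instrument. Built-in far-red can increase the measuring-light intensity, and when an inflated Fo′ is set against an Fo taken without far-red, quenching is underestimated.

For that distortion to arise, the two readings must be affected unequally. Here both are taken under the same far-red. Each may well be too high by some factor, but the factor cancels on division, and dark-adapted Fo never enters the calculation.

The class should therefore use the readings as they stand. As quenching relaxes, fluorescence from open centres recovers, so they should expect a ratio modestly above one.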